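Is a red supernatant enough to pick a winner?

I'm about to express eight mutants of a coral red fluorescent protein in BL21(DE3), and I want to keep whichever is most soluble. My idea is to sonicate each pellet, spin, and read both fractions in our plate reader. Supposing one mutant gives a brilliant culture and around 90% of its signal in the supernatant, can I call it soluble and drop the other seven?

A reading like that can come from dissolved protein, or from glowing aggregates that stay up during the spin. Fluorescent proteins can be brilliant in E. coli while largely insoluble, and people's bench experience is that sonication can put more of the aggregated material in the supernatant. Not every lab sees the same thing, so test it before dropping anything.

Take a few mutants plus mEGFP and divide each culture in two. Sonicate one portion. Rock the other for 15 minutes in B-PER detergent, using 4 mL per gram of wet cells. Spin both above 20,000 × g for 10 minutes, bring each pellet to its supernatant's volume, and work out the supernatant's share of the background-subtracted signal.

If the shares match, use either method. If sonication wins, put both supernatants through size exclusion. Surplus fluorescent aggregates argue for B-PER, and surplus normal-sized protein suggests B-PER is missing some.

Detergent isn't a proven improvement, but it's a reasonable default. I'd shortlist with unsonicated B-PER extracts and name a winner only after size-exclusion chromatography.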